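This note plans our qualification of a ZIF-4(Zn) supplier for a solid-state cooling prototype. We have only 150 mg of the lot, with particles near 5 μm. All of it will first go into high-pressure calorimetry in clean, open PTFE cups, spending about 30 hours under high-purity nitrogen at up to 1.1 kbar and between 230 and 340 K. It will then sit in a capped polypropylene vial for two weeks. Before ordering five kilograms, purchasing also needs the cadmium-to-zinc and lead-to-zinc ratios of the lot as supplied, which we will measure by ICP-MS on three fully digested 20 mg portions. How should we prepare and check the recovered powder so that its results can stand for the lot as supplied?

The recovered powder can represent the supplied lot provided that calorimetry and storage neither add nor selectively remove cadmium, lead or zinc.

Pressure and cooling can switch ZIF-4 between open and closed pore forms, and cycling might crack particles or reduce crystallinity. Those changes would matter for a structural or adsorption measurement, but complete digestion erases that history. Retained nitrogen, lost solvent or absorbed moisture could change the powder's mass, yet mass cancels from a ratio of metals measured in the same digest.

Selective loss would require a route out of the sample. These metals, as framework ions or ordinary salt and oxide impurities, are effectively involatile at 340 K, and nitrogen does not extract them even at 1.1 kbar. No liquid is present to leach them. Spilling a little well-mixed fine powder would reduce recovery without appreciably changing its composition.

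Contamination would require a source. Clean PTFE, high-purity nitrogen and two weeks of dry contact with capped polypropylene offer no credible one at ordinary supplier limits. Quantity is also adequate, since three portions need 3 × 20 mg = 60 mg of the original 150 mg, and 5 μm particles are fine enough for representative portions.

The planned order is therefore sound, and no special reconditioning or structural check is needed. The powder should be pooled, mixed and weighed without washing, then fully digested and measured with the usual ICP-MS blanks, internal standards and spike recoveries, using a separate dilution for zinc. With high confidence, both ratios should match those of the material as supplied within analytical uncertainty.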